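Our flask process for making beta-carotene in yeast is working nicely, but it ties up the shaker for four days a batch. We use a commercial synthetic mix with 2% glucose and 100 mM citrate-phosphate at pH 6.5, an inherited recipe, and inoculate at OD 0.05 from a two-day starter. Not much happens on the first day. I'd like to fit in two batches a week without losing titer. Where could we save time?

The first day is your best opportunity, and I'd start with the buffer. Near neutral pH, citrate-phosphate can cause a long lag at well below your concentration, possibly because citrate binds magnesium and trace metals. Try just 14.2 mM Na2HPO4 and 2.9 mM citric acid, with 2.5 g/L each of ammonium sulfate and urea in an ammonium-free version of your mix. Ammonium lowers the pH and urea raises it, so light buffering usually limits the fall to about half a unit over two days. Keep both, since urea alone can slow growth. Adjust to pH 6.5 and filter sterilize, as heat decomposes urea.

Beta-carotene stays inside the cells and is unlikely to need such a high pH, so you could also try your present buffer at pH 5.5, where it is better tolerated, or 50 to 100 mM MES starting at pH 6. Grow the starter in the matching medium. Check the final pH, since a weakly buffered culture on ammonium alone can fall to around 3.

The inoculum is the next suspect. A two-day starter has exhausted its glucose and is slow to restart, and from OD 0.05 the cells need over four doublings just to reach OD 1. Use an overnight starter that is still growing, at about OD 2 to 3, and inoculate prewarmed medium at OD 0.3 to 0.5. The higher density saves roughly five to eight hours, and the shorter lag should save several more. Setting up two or three starter dilutions ensures that one is ready in the morning.

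You may also be harvesting later than necessary. Carotenoid often keeps accumulating after the glucose has gone, while the cells use ethanol, so judge this by titer rather than OD or color. That phase needs oxygen, so use baffled flasks filled to 10 to 20% at 200 to 250 rpm. Keep your current temperature, because warmer cultures often make less pigment.

Any medium change could affect titer, so I'd run one comparison in duplicate: the current process, the new inoculum alone, and the new inoculum with each alternative medium. Measure OD and pH through the first day, and mg/L at 48, 72 and 96 hours, protecting extracts from light.

If 72 hours matches your present titer, run Monday to Thursday and Thursday to Sunday, or leave the second batch until Monday morning, with starters overlapping. If you still need 96 hours, stagger the batches on the same platform, space permitting.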